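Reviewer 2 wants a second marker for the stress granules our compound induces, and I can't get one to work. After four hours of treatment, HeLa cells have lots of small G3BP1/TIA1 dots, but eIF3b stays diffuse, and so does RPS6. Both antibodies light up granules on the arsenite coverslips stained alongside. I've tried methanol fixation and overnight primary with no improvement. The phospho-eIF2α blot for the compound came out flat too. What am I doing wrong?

Probably nothing. Your arsenite controls show that the staining works, so I'd stop optimising those antibodies. With no eIF3b or RPS6 enrichment and flat phospho-eIF2α, these dots may not be stress granules at all. G3BP1 and TIA1 also label other assemblies, such as the small puncta induced by madrasin. Non-canonical granules remain possible, since selenite and UV give granules poor in eIF3, so weigh several tests together.

The most useful is cycloheximide (100 µg/ml) or emetine for the last 30 minutes of treatment, using arsenite as the control. These drugs trap mRNA in polysomes and dissolve canonical granules. Stain for eIF4B too. Oligo(dT) FISH with G3BP1 after PFA fixation, or PABP staining, will show whether the dots hold mRNA, but other puncta contain poly(A) too. Caprin1 proves little, because it binds G3BP1 directly. Dots that contain poly(A), dissolve in cycloheximide and disperse after washout are reasonably called non-canonical stress granules.

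If they resist cycloheximide, they may be other G3BP1 condensates or protein aggregates, with aggregates more likely if they lack poly(A) and persist after washout. Co-stain for DCP1A or EDC4 to exclude P-bodies, and image compound-treated cells without antibodies to exclude fluorescent precipitate.

They could also be ordinary granules too small to show enrichment over the bright cytoplasmic pools of eIF3b and RPS6. Compare confocal line scans with similarly small granules from low-dose arsenite. The flat blot doesn't exclude this, since eIF4A inhibitors induce granules without eIF2α phosphorylation. You could also have missed an early peak, so blot phospho and total eIF2α at 30, 60 and 120 minutes with an arsenite lane, and test whether 200 nM ISRIB prevents the dots, checking that it blocks low-dose arsenite granules.

If your compound might affect splicing, transcription or mRNA export, also add arsenite (0.25 mM, final 30 minutes) to compound and vehicle wells. It could actually suppress canonical granules, probably by depleting cytoplasmic mRNA, which only shows under stress.

For the reviewer, show the negative stains beside the arsenite controls and add the FISH, cycloheximide and ISRIB results. Unless those support stress granules, call them stress-like granules or G3BP1/TIA1-positive foci and adjust the claim.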